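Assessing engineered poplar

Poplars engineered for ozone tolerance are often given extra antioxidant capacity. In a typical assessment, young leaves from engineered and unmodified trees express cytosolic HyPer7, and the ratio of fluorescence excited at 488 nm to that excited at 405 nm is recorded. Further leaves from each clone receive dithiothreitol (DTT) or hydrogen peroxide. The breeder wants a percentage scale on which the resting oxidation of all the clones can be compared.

A ratio measured after DTT includes the living tissue's reaction, which can oxidise HyPer7 when redox balance is altered, as with peroxidase overexpression. Clone-specific DTT minima can therefore mimic antioxidant protection. Evidence comes only from Nicotiana benthamiana, so check every clone against mock three minutes after 10 mM DTT.

Where the ratio does not drop, substitute cytosol-targeted ascorbate peroxidase alone, shown to lower it against an enzyme-free control. Without a valid floor, apply unmodified trees' endpoints to all clones and declare the scale wild-type-referenced. If maxima differ, report ratios relative to wild-type mock.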